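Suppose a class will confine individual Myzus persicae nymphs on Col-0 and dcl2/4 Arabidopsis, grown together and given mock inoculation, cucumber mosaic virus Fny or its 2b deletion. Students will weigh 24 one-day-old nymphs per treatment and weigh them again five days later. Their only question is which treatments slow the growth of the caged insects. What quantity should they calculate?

Assume that weight W increases in proportion to itself, so dW/dt = rW. Integrating over five days gives r = (ln final weight − ln initial weight)/5.

Eating less and being harmed by food can both lower r. That matters when inferring mechanisms, because both viruses slow growth in dcl2/4 while only the deletion reproduces normal deterrence. Such questions require feeding and recovery data.

This class asks only whether growth slows, which r measures whatever the cause. They should weigh as planned and compare each treatment's mean r with that of its own genotype's mocks.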